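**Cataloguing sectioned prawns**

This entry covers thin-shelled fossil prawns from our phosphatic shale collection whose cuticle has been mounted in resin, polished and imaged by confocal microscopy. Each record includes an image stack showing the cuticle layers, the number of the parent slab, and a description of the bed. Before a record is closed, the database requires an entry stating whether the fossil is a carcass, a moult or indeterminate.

The customary shortcut reads well-laminated endocuticle as a carcass, following practice in lobsters. It fails here because shed prawn cuticle can preserve all its lamination. An image stack alone therefore warrants "indeterminate", never "probable carcass".

1. Retrieve the parent slab, because the deciding evidence is muscle within the body.
2. Verify that similar prawns from that bed routinely retain muscle. Otherwise an empty shell could be a decayed corpse.
3. Inspect the body in white light and 365 nm ultraviolet, which also reveals nearly transparent moults.
4. If it looks empty, record spectra from several spots of about 1 mm² through a 410 nm long-pass filter. Scale each to its maximum and compare with local muscle and cuticle, because both glow.
5. Note carapace loss from an otherwise articulated body. Require signs of still water and rapid covering, since exposed corpses also lose carapaces.
6. Enter "carcass" for muscle and "moult" for its verified absence in a well-exposed body, ideally supported by step 5. Leave the remainder indeterminate, and give your evidence so others can check it.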